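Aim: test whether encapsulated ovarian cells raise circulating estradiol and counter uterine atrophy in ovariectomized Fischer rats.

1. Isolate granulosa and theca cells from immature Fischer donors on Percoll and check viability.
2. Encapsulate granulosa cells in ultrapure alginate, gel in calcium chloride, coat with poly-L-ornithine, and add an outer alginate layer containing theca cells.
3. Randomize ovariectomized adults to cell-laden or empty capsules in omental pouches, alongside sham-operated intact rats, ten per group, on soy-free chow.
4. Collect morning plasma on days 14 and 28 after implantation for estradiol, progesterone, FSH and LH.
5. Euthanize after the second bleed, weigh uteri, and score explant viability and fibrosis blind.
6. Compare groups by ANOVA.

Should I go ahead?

For these capsules to make estradiol, we need theca cells to supply androgen under LH and granulosa cells to aromatize it under FSH. The poly-L-ornithine coat lies between them, so could it interrupt that exchange? Steroids are small enough to cross readily, and gonadotropins, at roughly 30 kDa, should pass a conventional coat. Ovariectomy also raises both gonadotropins, giving the graft a strong stimulus.

Survival is our next concern. Calcium alginate can soften as it exchanges ions, but the coat supports it and we need only four weeks. Exposed polycation can provoke fibrosis, but ours is covered with alginate. The outer theca cells are less shielded, although inbred Fischer donors and recipients make rejection unlikely. The omentum offers a good blood supply, and explant scoring will reveal substantial cell death or overgrowth.

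Could we see a benefit that doesn't come from the cells? The small calcium load has no plausible estrogen-like effect, and empty capsules control for both the material and the surgery. Soy-free chow limits dietary estrogens. Steroid production outside the ovary should affect both ovariectomized groups, while randomization makes an ovarian remnant unlikely to favour one systematically.

Finally, rat estradiol is low and varies through the cycle, so our intact group will be scattered. That group is only a reference, however, and the deciding comparison is between cell-laden and empty capsules. Uterine weight reflects sustained estrogen exposure and responds well within 28 days, while FSH and LH provide supporting evidence. Granulosa-derived inhibin could lower FSH independently, but our conclusion does not rest on FSH.

We should go ahead as planned. The graft may produce too little hormone, but that is an outcome the experiment is built to detect, and we can be fairly confident that the risk of a misleading answer is low.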